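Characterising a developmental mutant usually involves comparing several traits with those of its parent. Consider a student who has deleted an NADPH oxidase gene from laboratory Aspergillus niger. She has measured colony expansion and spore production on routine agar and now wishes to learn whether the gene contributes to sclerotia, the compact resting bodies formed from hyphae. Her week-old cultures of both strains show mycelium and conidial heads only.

A loss of sclerotia can be detected only under conditions in which the parent makes them. Routine plates do not provide these, but a detergent does. Prepare separate plates of malt extract agar with 10 mL Triton X-100 per litre (1% v/v), and distribute about 25–100 conidia over each. After six days at 30°C, parental colonies typically bear numerous sclerotia, best sought at their margins. The base is critical, for the treatment is ineffective in Aspergillus minimal and complete media. Compare sclerotia per well-separated colony within each run, confirming that the parent responded and that poor growth on detergent does not explain a mutant's deficit.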